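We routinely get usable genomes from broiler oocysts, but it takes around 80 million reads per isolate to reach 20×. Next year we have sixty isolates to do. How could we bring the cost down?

Older, cleaner oocysts are probably your biggest saving. Assuming 150 bp reads, 20× of a 50 to 60 Mb Eimeria genome takes only 7 to 8 million, so roughly a tenth of your data is contributing.

First check mapping and duplication in a few existing runs, and put the unmapped reads through Kraken2. Bacterial or chicken reads are the likeliest finding. In that case, if you extract or freeze soon after sporulation, try keeping the oocysts shaking in 2% potassium dichromate at about 21°C until five weeks after harvest. The parasite fraction can rise severalfold, probably because foreign DNA decays, and even two to three weeks helps. Then follow salt flotation with about 2 to 5% hypochlorite for 10 minutes on ice, wash three times and refloat if debris remains. Use fresh bleach, and do it after washing out the dichromate, just before breaking the oocysts, so that bacteria cannot regrow.

If the reads belong to other Eimeria species, map to a combined reference, since broiler infections are often mixed and cleaning won't change that. If duplicates or overlapping mates dominate, use more DNA, fewer PCR cycles and gentler bead beating, aiming for inserts of about 350 to 450 bp.

The best storage time and how much it adds to bleach are uncertain, so test both, separately and together, on three or four split isolates this year. At 60 to 70% usable reads, you'd need about 12 million each, but budget for 30 to 40 million until you know. For the sixty, run a shallow pool first, rebalance by parasite fraction and buy one batch of sequencing with unique dual indexes. Keep spare oocysts so you can reclean the worst. Hybrid capture is worth pricing only for isolates that stay dirty.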